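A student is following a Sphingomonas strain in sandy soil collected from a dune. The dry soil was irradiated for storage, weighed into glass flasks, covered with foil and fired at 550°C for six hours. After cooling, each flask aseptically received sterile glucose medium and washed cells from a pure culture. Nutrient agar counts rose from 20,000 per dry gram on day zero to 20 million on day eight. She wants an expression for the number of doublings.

A plate total is N = I + S, where I comes from the inoculant and S from the soil's surviving residents. When dry soil has only been irradiated, S can start undetectably small and become large after wetting, so incubated uninoculated controls or colony identification are needed.

This soil, however, was fired at 550°C in its final flasks, which no cell or spore survives. Thus S = 0 and N = I. Since d net doublings turn a starting count N0 into N = N0 × 2^d, it follows that d = log2(N/N0). She can report log2(1,000), or about ten doublings.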